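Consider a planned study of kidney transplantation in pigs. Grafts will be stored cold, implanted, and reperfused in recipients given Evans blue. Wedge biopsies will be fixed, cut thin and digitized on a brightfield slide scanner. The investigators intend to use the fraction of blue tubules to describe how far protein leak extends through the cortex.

Check the dye against albumin immunostaining before adopting it as the score. In Sprague Dawley rat kidneys after 45 minutes of warm arterial clamping and one hour of reperfusion, leaked Evans blue escapes brightfield detection in thin fixed sections, although the organ is dark blue. Pig grafts differ in species and injury, so the same failure is a possibility to test.

Take tissue from a visibly blue graft and from a dye-exposed, nonischemic kidney, and cut three adjacent sections of each. Leave the first unstained, immunostain the second for albumin, and process the third without primary antibody. With peroxidase detection, quench endogenous activity and add a chromogen-only section of graft, because hemoglobin generates color on its own.

Scan everything on the study instrument. Compare blue tubules with those showing specific luminal or diffuse cytoplasmic albumin, setting aside vessels and small absorption droplets. Blue vessels offer no reassurance, since they persist in the rat even where leak is missed.

Accept the dye score only if the two patterns agree, and otherwise map the leak by immunostaining.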